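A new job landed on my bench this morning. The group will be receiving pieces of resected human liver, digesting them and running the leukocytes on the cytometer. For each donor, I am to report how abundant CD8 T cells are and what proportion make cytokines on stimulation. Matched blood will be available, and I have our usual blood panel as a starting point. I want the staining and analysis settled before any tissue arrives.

I should move CD14 out of the dump and onto its own detector, one with little spillover spread. Some liver CD8 T cells display CD14, apparently acquired from myeloid cells, and they are particularly good cytokine producers. They may be just under a tenth of the population in a typical donor and approach half in another. Our blood panel would therefore shrink both readouts by a different amount in each person.

My procedure will be as follows.

1. I will dump CD19, perhaps with CD66b. HLA-DR, CD36, TLR2 and TLR4 cannot replace CD14, since these T cells carry them too. CD56-positive T cells stay in.
2. I will block Fc receptors and try to get an Fc-silenced recombinant CD14 antibody.
3. I will gate on lymphocyte scatter, strict singlets, live cells, CD45-positive, dump-negative, CD3-positive and CD8-positive events, excluding CD4 if there is room. Scatter and CD3 will deal with monocytes.
4. Only then will I plot CD14 against a fluorescence-minus-one control, reporting the total and both subsets.
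5. To rule out T cells stuck to monocytes, I will confirm that the subsets match in size, CD45 and T-cell receptor staining, with imaging if available. The matched blood should be nearly negative.
6. I will measure the CD14-positive fraction, f, before culture can inflate it. With cytokine-positive proportions p in that subset and q in the rest, the total response is fp + (1 − f)q. A dump would lose fraction f of the cells and understate the response by f(p − q).
7. I will list unstimulated values too, since subtracting them conceals constitutive production.

Findings on abundance are mixed between labs, and some CD14 could be acquired during processing. I need our own value of f for every donor, logged with age, dissociation method and any freezing.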